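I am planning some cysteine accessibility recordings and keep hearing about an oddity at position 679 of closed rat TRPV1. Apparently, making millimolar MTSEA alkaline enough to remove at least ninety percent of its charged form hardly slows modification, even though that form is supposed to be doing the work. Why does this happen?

The rate does fall only about twofold, and modification does track the charged form. Most likely the reaction is already near its top speed, though extra thiolate or changed gating in alkali might compensate a little. That speed limit could come from slow exposure of the cysteine or slow reaction of reagent sitting in the pore. For your recordings, dilute twentyfold at constant pH before interpreting any pH shift. If slowing is far below twentyfold, try fitting the time constant against inverse concentration, intercept free, and accept the fit only if it predicts another concentration.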